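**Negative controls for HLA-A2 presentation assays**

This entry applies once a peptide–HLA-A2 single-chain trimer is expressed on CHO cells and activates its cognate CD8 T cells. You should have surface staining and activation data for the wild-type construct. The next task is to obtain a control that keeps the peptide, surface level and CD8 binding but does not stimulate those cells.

1. Introduce V152E (mature heavy-chain numbering) into the cognate trimer, because it can eliminate recognition that survives other helix substitutions.
2. Do not default to K66A, because it can remain stimulatory and depress expression even of a tethered complex.
3. Require untransfected-background levels of CD107a, IFN-γ and TNF after about three hours of coculture. Evidence for V152E is limited, so every new TCR needs this test.
4. Repeat with stable clones matched to wild type at high expression, because low density can disguise residual activity.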